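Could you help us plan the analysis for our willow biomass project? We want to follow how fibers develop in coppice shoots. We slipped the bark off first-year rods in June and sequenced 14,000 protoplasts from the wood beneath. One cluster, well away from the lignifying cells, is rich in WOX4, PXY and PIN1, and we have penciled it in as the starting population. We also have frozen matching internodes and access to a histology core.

Leave that cluster unnamed for now. In poplar, rays express those genes and can look like the origin once the initials have gone with the bark. Its remote position would suit rays, as would probe signal near the cambium. Evidence from different groups is mixed, so your willow needs its own test.

1. Have the core laser-capture three replicates each of fibers, vessels and rays, using about 1.6 square millimeters of 16-micrometer cryosections per replicate. Use transverse cuts for fibers and tangential cuts for pitted vessels and centrally placed rays.

2. Sequence these and label clusters only where whole-transcriptome correlation and overlap of upregulated genes give the same answer. Everything else rests on this match.

3. Look for photosynthesis genes in your penciled cluster, and check whether ANT and PEAR1 are nearly missing from the dataset.

4. If the cluster matches rays, make it the end of a separate lineage and exclude it from the fiber path.

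5. Trace fiber-enriched genes back toward a fusiform precursor cluster with high meristem expression. Start there, and present the route as a hypothesis.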